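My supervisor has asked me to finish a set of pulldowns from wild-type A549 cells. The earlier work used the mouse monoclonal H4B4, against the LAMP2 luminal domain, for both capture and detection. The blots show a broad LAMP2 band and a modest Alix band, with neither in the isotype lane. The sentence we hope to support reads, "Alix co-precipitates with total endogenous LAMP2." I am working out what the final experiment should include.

Seeing Alix beside LAMP2 makes me ask whether anyone is assigning it to an isoform. That is where trouble arises: the nominal LAMP2B antibody ab18529 can also precipitate LAMP2A, so LAMP2A's partners, including Alix and CD63, can be credited to the wrong protein.

Here, however, H4B4 recognizes the domain that all three isoforms share, and our sentence concerns total LAMP2. Even if LAMP2A carried all of the Alix, the sentence would be true. I have no need for isoform blots or an exon 9A knockout, and the standard experiment will do.

First, I'll extract the cells in cold buffer containing 0.5% NP-40 and protease inhibitors, spin out the debris and set aside an input sample. Next, I'll split the extract evenly, adding H4B4 to one half and an equal amount of isotype-matched mouse IgG to the other. After both have rotated in the cold room, I'll capture the antibodies on protein G beads, wash with 0.15% NP-40 and elute in equal volumes.

Then I'll run the input and both eluates side by side. A LAMP2 blot will confirm that I recovered the bait, and an Alix blot will answer the question. I'll use a secondary reagent that minimizes signal from the eluted antibody chains, and I'll record unsaturated images. Finally, I'll do the whole thing again on fresh cultures from separate days.

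If Alix is reliably enriched over the isotype control, our sentence can stand as written. If the two lanes look alike, we cannot make the claim. The methods will name the clone and its luminal epitope, and the discussion will allow that another protein may bridge the association. I can seed the cells this afternoon.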